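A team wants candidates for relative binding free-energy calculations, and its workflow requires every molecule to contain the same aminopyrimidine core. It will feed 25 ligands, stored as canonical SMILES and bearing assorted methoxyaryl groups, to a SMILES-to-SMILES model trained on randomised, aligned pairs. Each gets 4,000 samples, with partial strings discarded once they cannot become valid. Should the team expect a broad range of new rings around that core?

Malformed output, the familiar complaint about string generators, is already handled during decoding.

Less visible is that the requirement to keep one region is never communicated to the model, while the order of the input may communicate something else. Training on pairs that start the same way probably teaches a left-to-right decoder to echo early tokens and save its edits for later.

A canonical string often starts at a terminal group such as methoxy. In these ligands the attached aryl ring would then tend to persist, while the aminopyrimidine would be liable to change. The team should expect many candidates to fail the core requirement, and the survivors to repeat existing rings. Its calculations would explore needlessly little chemistry.

For a broader usable set, the common core should open every input. Match the aminopyrimidine in each ligand, produce many atom orders with RenumberAtoms, and write them with canonical=False. Retain one in which _smilesAtomOutputOrder shows the core coming first, since choosing a core atom as root does not ensure this. Where decoding can be controlled, force those opening tokens too, provided that they neither fix an aryl group nor close a position to be varied. Start at temperature 1.2, and verify on several ligands that the number of distinct core-bearing scaffolds increases.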